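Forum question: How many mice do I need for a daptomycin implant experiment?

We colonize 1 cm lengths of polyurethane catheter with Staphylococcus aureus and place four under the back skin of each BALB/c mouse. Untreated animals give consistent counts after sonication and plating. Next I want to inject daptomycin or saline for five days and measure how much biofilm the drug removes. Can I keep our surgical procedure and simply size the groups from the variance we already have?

Best answer: Most people implant the tubes whole, which grows good biofilm but can make an active antibiotic look useless. No blood flows through a subcutaneous tube, and tissue and immune cells plug it, probably keeping drug out. Sonication later releases the protected bacteria, so treated counts resemble controls. Adding mice cannot remove that bias.

Change the implants first. Slit each piece lengthwise before inoculation, keeping the dimensions uniform. Insert it with the opened lumen facing down, directly on the underlying tissue, and check for flipped or overlapping pieces before closing. Do the same in the saline group.

Then run a small pilot of vehicle against a drug expected to work, starting once untreated counts have plateaued. For S. aureus alone, a reasonable reference is intraperitoneal vancomycin at 55 mg/kg twice daily for five days. Average log10 CFU within each mouse, and use the variation between mice to size your groups.

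Evidence on how much splitting helps is limited, and some drugs may enter whole tubes adequately. Piloting daptomycin on both shapes would tell you.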